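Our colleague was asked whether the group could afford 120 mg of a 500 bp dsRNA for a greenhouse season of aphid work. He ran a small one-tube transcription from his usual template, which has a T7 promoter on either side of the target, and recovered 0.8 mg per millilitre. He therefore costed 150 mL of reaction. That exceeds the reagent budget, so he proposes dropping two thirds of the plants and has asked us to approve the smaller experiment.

The plants should stay in the plan for now, because this budget rests on an inefficient template. His promoters drive polymerases toward each other, where they probably interfere. Promoters that point away from each other, each transcribing a separate target copy, typically give about three- to sevenfold more in vitro. That would bring 150 mL down to roughly 20 to 50 mL, which could cover the whole experiment.

He should build a new insert with two leftward-to-rightward halves. The left half holds three leftward terminators, the target, and a leftward T7 promoter. After a spacer of about 225 bp, the right half holds a rightward T7 promoter, the target, and three rightward terminators. The targets must be direct repeats, with sense on top, so that the transcripts are complementary. He may need to assemble the halves separately and should confirm that cloning preserves both.

Next, he should open the plasmid in its backbone and run a pilot with 250 fmol per 20 µL for two hours at 37°C. He should treat it with DNase and RNase T1 before purifying. The terminators are worth including because, once their unpaired tails are trimmed, the product has fewer apparent multimers than run-off RNA.

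Only then should he read the absorbance. The mass in µg is A260 × 46.5 × dilution factor × sample volume in mL. A native gel will reveal slower multimer bands and shorter duplexes, letting him estimate the full-length fraction. The volume to cost is:

Reaction volume (mL) = 120 mg ÷ (purified mg per mL of reaction × full-length fraction).

The expected gain rests on a few targets under one set of conditions, so it should not go straight into a purchase order. He should include his old template in the pilot, add the cloning cost, and decide the number of plants from the revised total.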